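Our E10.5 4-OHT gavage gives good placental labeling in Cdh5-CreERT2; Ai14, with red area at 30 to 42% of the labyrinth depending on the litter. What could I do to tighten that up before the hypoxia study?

First, I would use CD31 as the main vascular readout. An E10.5 pulse also labels sinusoidal giant cells and syncytiotrophoblast layer I around maternal blood spaces, so red area mixes labeling efficiency and vessel growth with trophoblast, which hypoxia may also change.

For the spread itself, uneven 4-OHT delivery is my first suspect, followed by embryo age. Stain spare sections from high and low litters for CD31 in far-red, using confocal to separate the thin layers. A varying fraction of CD31-positive vessels that are red points to dosing, while a steady fraction points to stage, sampling or trophoblast labeling.

- For dosing, use fresh, fully dissolved 4-OHT, adjusted for body weight and given at a fixed hour. If variation persists, try intraperitoneal injection.
- For staging, limit mating to a few hours and check limb morphology at harvest.
- For sampling, average three midline sections with fixed imaging settings.

For the study, dose at least a day before hypoxia if possible, and treat litters as your replicates.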